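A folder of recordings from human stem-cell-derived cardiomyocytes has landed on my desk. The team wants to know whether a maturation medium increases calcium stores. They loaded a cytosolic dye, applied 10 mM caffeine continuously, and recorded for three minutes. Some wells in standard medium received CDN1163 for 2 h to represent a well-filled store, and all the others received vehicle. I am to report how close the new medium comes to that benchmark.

That benchmark may reflect more than filling. In HL-1 cells, CDN1163 can slow clearance tenfold or more, possibly through Na⁺/Ca²⁺ exchange, and this may inflate peaks. I don't know whether human cells behave likewise, so I will check.

I will express each well's ΔF, meaning peak minus baseline, as a percentage of the same-plate mean for standard medium with vehicle. I will also time every fall from the peak to baseline + ΔF/2. A taller peak with near-vehicle decay supports fuller stores, while marked slowing makes it confounded. CDN1163 will only show that the cells respond.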